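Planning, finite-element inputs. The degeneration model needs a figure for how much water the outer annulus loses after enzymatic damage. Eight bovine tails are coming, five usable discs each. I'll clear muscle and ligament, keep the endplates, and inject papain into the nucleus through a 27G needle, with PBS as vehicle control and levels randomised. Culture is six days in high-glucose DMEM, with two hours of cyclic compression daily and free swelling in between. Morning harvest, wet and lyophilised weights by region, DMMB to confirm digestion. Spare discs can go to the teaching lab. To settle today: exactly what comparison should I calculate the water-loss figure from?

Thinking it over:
The natural calculation is papain against PBS at day six, within each tail. Both groups get the same puncture and injected volume, and randomising levels stops disc size from tracking treatment, so neither the needle nor anatomy should bias that difference much.

Will the enzyme reach the outer annulus? Perhaps barely, but digesting the nucleus also changes how the annulus is loaded, and that belongs in the effect I want. Regional DMMB will show where digestion happened. Escaping glycosaminoglycan also lowers dry weight, which could distort water per gram badly in the nucleus, though much less in outer tissue that is mostly collagen.

What bothers me is whether the PBS discs still represent a healthy starting state. I'm stripping away the surrounding tissue and leaving the outer annulus against the medium, unloaded for twenty-two hours a day, then harvesting after a night of swelling. It could easily take up water in both groups, although results on such swelling are mixed across labs. If the papain discs simply take up less, my subtraction would report a loss in tissue that is actually wetter than when it arrived. I'd then remove that amount from a normally hydrated annulus in the model. Two cultured groups cannot reveal this, and the swelling could be as large as the enzyme effect. Fresh tissue would reveal it, and I was about to give that away.

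So I'll allocate one disc per tail to immediate dissection and weighing, before any soaking, and two each to papain and PBS, all randomised by level. I'll calculate PBS minus papain in outer annulus water per gram of dry tissue, paired across the eight tails, and read both groups against their fresh baseline. That difference goes into the model as water loss only if the papain tissue falls below fresh and the controls stay near it. If the controls have swollen, I'll label it an enzyme effect under free swelling. I think some swelling is likely, though I can't predict how much.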